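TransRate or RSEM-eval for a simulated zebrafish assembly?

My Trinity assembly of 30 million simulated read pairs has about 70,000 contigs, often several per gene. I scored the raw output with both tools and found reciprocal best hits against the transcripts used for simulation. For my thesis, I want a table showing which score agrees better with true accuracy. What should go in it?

Best answer: Several contigs per gene in raw output is what catches my eye. Some are probably contained in longer siblings, which can absorb all their reads. They then score at the floor however correct their bases are. The tools may be affected very unequally, so a lone pair of correlations could mostly reflect redundancy.

Define accuracy as the harmonic mean of correct bases/contig length and correct bases/transcript length. Plot it against each score and label the floor, starting with TransRate's lowest possible value and nonpositive RSEM-eval impact scores. Inspect accurate labelled contigs for containment and near-zero assigned reads, because real errors land there too.

Give your table two rows. One covers every matched contig and describes the scores as delivered. The other omits contigs labelled by either tool and describes grading among read-supported contigs. Each needs its contig count, both Spearman correlations with tied ranks averaged, and their difference with a paired bootstrap interval. Footnote the labelling rules, each tool's labelled total, and the unmatched count.

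The leader can switch between rows. If it does, keep both and conclude that the ranking hinges on floor-scored contigs.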